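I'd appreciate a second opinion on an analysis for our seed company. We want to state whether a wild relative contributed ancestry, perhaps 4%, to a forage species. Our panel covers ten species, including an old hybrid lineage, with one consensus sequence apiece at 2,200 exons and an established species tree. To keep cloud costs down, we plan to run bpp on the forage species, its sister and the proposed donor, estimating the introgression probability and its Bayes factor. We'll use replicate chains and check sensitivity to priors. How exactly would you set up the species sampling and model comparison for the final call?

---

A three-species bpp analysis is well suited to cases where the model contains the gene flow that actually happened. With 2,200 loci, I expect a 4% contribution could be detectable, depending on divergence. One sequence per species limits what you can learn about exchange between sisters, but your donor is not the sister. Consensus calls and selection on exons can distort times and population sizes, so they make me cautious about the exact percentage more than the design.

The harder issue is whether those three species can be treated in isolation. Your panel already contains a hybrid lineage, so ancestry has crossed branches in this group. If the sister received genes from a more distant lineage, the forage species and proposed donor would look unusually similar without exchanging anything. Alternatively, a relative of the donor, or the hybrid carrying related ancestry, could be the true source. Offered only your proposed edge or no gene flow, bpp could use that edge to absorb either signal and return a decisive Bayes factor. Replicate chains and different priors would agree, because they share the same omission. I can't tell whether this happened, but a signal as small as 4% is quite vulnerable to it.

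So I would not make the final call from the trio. Would all ten species be decisive instead? It is tempting to think so, but here I have to rely on what has been found experimentally. With one sequence per species, strong support for a few percent can appear or disappear with both the species included and the other events modelled. That evidence is limited, and it does not show the biggest analysis to be the correct one. Only varying both choices will reveal whether your result is fragile.

Start the ten-species runs first on the fixed tree, using random halves of 1,100 loci to keep each affordable. Identify the major gene flow elsewhere, beginning with the old hybrid. Then run trios with different third species, and sets of about five that include the lineages involved. Fit the intermediate and full sets with and without those events.

For each run, tabulate the introgression probability, its interval and the Bayes factor. With a uniform prior, that factor is approximately the prior probability of a contribution below 0.01 divided by its posterior probability. Check a cutoff of 0.001 too. By convention, above 100 supports the event and 0.01 or less rejects it.

Claim wild ancestry only if support persists throughout, including with all ten species. Otherwise, call conflicting results unresolved. Phased sequences from more forage individuals might then help, though that remedy is untested.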